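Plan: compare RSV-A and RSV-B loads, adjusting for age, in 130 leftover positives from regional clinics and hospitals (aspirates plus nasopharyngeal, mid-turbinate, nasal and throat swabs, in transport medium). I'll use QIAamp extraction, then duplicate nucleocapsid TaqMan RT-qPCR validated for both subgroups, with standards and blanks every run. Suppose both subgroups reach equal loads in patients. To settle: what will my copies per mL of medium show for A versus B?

Let's start with what this method was built around. Quantifying copies per mL works best on a uniform fluid such as plasma, where one millilitre represents the patient much as another does. Our medium lacks that property, because it holds an unknown amount of secretion. Aspirates and nasopharyngeal swabs generally recover more RSV than throat swabs, potentially by a log or more.

Could that create a subgroup difference? A swab collects A and B alike, so we would need specimen type to track subgroup, perhaps through a local outbreak at a hospital that favours aspirates. Roughly, a twenty-percentage-point imbalance in specimens yielding tenfold more would shift the comparison by 0.2 log. With a plausible standard deviation of 1.3 logs and similar group sizes, our confidence interval is already about ±0.45 log. We would need a strong imbalance, which nothing here suggests, and age adjustment should absorb some of it. Unequal amplification is also unlikely, given validation for both subgroups and standards in every run.

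So we should see similar age-adjusted loads for A and B, with broadly overlapping values spanning several logs. We should compare log copies, include specimen type as a covariate, and recognise that a twofold difference would be within the noise.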